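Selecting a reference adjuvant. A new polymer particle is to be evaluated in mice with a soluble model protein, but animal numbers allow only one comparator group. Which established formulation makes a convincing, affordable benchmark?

Use aluminum hydroxide gel, such as Alhydrogel. It is cheap, particulate and the benchmark reviewers expect for antibody responses. Mix 10 µg protein with 100 µg aluminum per dose in saline for 30 to 60 minutes, avoiding phosphate, and check the supernatant to confirm adsorption. Aim for about 140 mM NaCl after adding the gel. With some antigens, low salt can weaken the response despite full adsorption, which would flatter your particle. Match antigen dose, route and schedule to the particle group.

Choose differently in two cases:

1. Use a squalene emulsion such as AddaVax, mixed 1:1 with antigen, if the protein adsorbs poorly or you want a tougher antibody benchmark.
2. Use CpG 1826 at 10 to 20 µg if you are claiming Th1 or CD8 responses, where beating alum proves little.

Buy low-endotoxin antigen, since ordinary ovalbumin can carry enough to blur the comparison, and take pre-immune bleeds for a baseline without extra mice.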